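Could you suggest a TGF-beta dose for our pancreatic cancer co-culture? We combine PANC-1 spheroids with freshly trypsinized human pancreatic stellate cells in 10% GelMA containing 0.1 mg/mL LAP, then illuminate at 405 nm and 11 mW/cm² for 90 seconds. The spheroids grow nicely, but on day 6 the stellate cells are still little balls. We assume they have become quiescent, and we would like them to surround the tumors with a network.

Hold the TGF-beta and stain a gel for live and dead cells, because those balls may be dying. Illuminated LAP can kill stellate cells under conditions that tumor spheroids tolerate, most likely through crosslinking radicals. An activating factor cannot recover dead cells.

For the next batch, give the stellate cells medium containing 5 mM neutralized N-acetylcysteine for the last two hours before harvest, at 37 °C. Rinse three times with PBS, detach, pellet, and resuspend at one million cells/mL in your precursor. The spheroids need no pretreatment. Keep the antioxidant out of the precursor, where it could interfere with setting, and cure without delay.

Your light dose is 11 × 90 = 990 mJ/cm². Try 5.5 mW/cm² for 120 seconds, or 660 mJ/cm², provided the gel is stiff enough. Reducing light alone is unlikely to suffice.

Include gels with untreated stellate cells and repeat the stain on day 7. Expect better survival and connected, star-shaped cells, with some remaining death. Only then decide whether you need TGF-beta.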